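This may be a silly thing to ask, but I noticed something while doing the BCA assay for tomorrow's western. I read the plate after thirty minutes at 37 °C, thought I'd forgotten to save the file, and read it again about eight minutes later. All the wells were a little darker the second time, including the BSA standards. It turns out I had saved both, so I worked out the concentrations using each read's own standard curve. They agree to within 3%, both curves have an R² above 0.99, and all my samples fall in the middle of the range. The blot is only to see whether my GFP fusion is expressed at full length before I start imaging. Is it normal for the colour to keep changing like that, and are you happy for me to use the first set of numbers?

Yes, that's completely normal, and I'd happily use the first set of numbers.

The BCA reaction has no true endpoint. Protein keeps reducing copper, so the purple colour continues to deepen, particularly while the plate is still warm. The standards darken along with the samples, which is why calculating each read against its own curve was the right thing to do. Agreement within 3% is within ordinary pipetting error, and far better than you need to check that a fusion is full length.

For tomorrow, 20 to 30 µg of lysate per lane is a sensible load, with untransfected lysate alongside if you have it. Expect the fusion at your protein's mass plus about 27 kDa. If you're probing with anti-GFP, keep the lower part of the membrane so you can also see any free GFP near 27 kDa, since that would contribute to the fluorescence when you start imaging.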